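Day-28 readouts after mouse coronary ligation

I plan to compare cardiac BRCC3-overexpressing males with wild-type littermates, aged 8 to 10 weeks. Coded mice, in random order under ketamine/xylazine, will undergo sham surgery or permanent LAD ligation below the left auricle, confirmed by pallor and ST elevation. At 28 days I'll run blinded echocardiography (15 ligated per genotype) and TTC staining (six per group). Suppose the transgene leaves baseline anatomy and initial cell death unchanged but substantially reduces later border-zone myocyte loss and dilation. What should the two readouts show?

By day 28, dead muscle has been replaced by scar. TTC stains surviving myocardium red and leaves scar pale, so it records the initial injury plus subsequent loss and remodelling.

A misleading result could originate in ligature placement, since pallor and ST elevation confirm ischaemia without measuring its extent. However, coded mice, random order and unchanged baseline anatomy leave little route to systematic bias. Chance imbalance would have to rival a substantial transgene effect, which is unlikely with 15 per genotype, although scatter could blur the six-heart comparison.

Scar measurement could also mislead despite clean shams. Wild-type scars may thin while surviving muscle hypertrophies, shrinking the pale area fraction and understating the difference. Substantial border-zone rescue should nevertheless remain visible, particularly when scar is measured as a fraction of ventricular circumference on the same slices.

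Echocardiography should therefore show impairment in both ligated groups, but smaller ventricular dimensions and higher ejection fraction and fractional shortening in transgenics. TTC should show a less extensive scar and more viable border myocardium, probably with weaker separation than echocardiography. Shams should be normal and alike. The smaller scar would reflect reduced later loss and expansion, and would not demonstrate protection from initial cell death.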